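Masking experiments aim to compare how well people judge, say, the shape and meaning of briefly flashed symbols. I've been reading that a judgement gains accuracy if the least visible symbols share an answer, probably because "I saw nothing" becomes a useful cue. So a score can favour whichever case has some incidental source of predictability.

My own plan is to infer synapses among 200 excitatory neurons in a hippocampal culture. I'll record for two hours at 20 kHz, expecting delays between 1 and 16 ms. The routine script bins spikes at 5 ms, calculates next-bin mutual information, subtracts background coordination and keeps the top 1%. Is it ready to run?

I too am treating successful prediction as evidence of one particular process, when anything predictive will be rewarded. My equivalent of the unseen symbol is the missing spike: a target that reliably stays quiet after the source fires yields information. Such anticorrelated pairs can crowd the tail in excitatory simulations, and are mostly unconnected. I suspect they would enter my map as false synapses.

The symbols need equal visibility, but my pairs need signs, which matter more in simulation than background removal. I'll split the tail by correlation sign, note the negative share, and drop negative pairs before correcting background. My delays reach three bins, enough to make real synapses look negative, so I'll first scan lags at 1 ms and take each sign at the cross-correlation peak. That combination is untested, so I'll run it on a simulated culture before the real one.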